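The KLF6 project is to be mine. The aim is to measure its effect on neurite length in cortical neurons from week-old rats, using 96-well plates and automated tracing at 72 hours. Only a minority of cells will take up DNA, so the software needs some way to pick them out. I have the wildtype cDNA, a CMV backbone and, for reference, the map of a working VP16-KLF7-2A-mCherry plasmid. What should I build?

Copying that map would be easiest. But then my way of finding the cells would also alter the thing I'm measuring, with only a related protein's success as assurance. Similar proteins can differ in what additions they'll bear, and a marker can report faithfully on delivery while its partner underperforms. My software would select red cells, find little extra length, and hand me a false negative that looked technically perfect.

I couldn't deduce from the map whether KLF6 is sensitive. It happens that it can be: in these neurons, KLF6-2A-mCherry can keep only about a third of the untagged gene's effect, despite VP16-KLF7 working in the same position. The figure is rough and the cause hasn't been established, so I can't assume that reversing the order or using an IRES would cure it.

I'll build plain KLF6 with its stop codon and no VP16, plus EBFP in the same backbone. Each goes in with a separate EGFP plasmid, four parts to one of reporter, at equal total DNA. Some green cells will lack KLF6, but with co-expression above 90% they should cost me less than a tenth of the effect. I'll check that overlap by immunostaining, then have the software trace βIII-tubulin in at least 200 green neurons per condition, using at least three litters.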